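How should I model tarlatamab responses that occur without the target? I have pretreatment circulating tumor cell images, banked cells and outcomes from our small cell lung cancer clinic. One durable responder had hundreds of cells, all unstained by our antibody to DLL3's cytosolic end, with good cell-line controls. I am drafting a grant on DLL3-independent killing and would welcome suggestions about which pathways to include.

Your antibody binds the cytosolic end, while tarlatamab binds extracellularly, so you have not established target independence. Altered tail splicing might hide DLL3 from your stain yet preserve the response, and cell-line controls would look normal regardless. That explanation is tentative but testable. Before choosing pathways, stain unpermeabilized banked cells for the outer domain and sequence the transcript's tail region against a positively staining control. Outer staining with altered splicing would undermine your premise, whereas two negative stains with little RNA would support low expression in those cells. Until then, write "cytoplasmic epitope not detected."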